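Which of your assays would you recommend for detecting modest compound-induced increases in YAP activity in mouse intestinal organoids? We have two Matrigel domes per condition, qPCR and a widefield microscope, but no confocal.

I'd use qPCR for YAP target genes, because modest changes in nuclear YAP are hard to quantify in whole organoids by widefield.

1. Treat both domes one day after splitting and harvest at about 6 hours, adding a 24-hour point in a later run if needed. YAP's own activity fades after roughly three days in culture, so later dosing may miss a compound that only sustains it.
2. Lyse each dome directly in RNA lysis reagent, pooling them if they are sparse.
3. Measure Ccn2 (Ctgf), Ccn1 (Cyr61) and Ankrd1 against Hprt and Tbp, looking for a consistent rise across targets.
4. Repeat over at least four passages, comparing ΔCt values with age-matched vehicle controls. The two domes are only technical replicates.

Include a LATS inhibitor such as TRULI at 10 µM as a positive control, and match time since feeding across conditions. If the targets rise, check that a TEAD inhibitor blocks the increase.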